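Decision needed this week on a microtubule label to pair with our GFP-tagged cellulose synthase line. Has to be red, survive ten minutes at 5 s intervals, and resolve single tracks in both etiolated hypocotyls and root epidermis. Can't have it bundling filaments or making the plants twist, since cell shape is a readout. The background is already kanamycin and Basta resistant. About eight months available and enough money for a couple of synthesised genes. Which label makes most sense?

Use mCherry-TUA5. It is an established partner for GFP-tagged cellulose synthase, labels both hypocotyls and roots, and carries less bundling risk than MAP4 reporters. Wild-type beta-tubulin fusions are less dependable in roots.

1. Order mCherry-TUA5 and spend the second synthesis on mScarlet-I-TUA5, which should be brighter but needs a bleaching comparison. Tag the N-terminus through a short flexible linker, using UBQ10 and hygromycin selection.
2. Dip your cellulose synthase line directly by month two, sowing it this week. Select on 15 to 25 mg/L hygromycin.
3. Around month four, screen at least 20 T1 plants per construct for clear root filaments and retained GFP. Favour dim lines, since tagged alpha-tubulin can cause twisting at high expression.
4. By month six, test T2 seedlings in both tissues for the full 121 frames. On a spinning disc, start with 561 nm excitation, low power and 200 to 500 ms exposures, acquiring channels sequentially.
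5. Keep three single-locus lines whose cell dimensions, cell file angles and root skewing match the parent. Homozygous T3 seed should arrive around month eight, so begin collecting data in T2.

Request existing mCherry-TUA5 seed now as insurance, since you can select a cross by fluorescence regardless of resistance. If every usable TUA5 line twists, try a published red TUB6 line with demonstrated root labelling. To hedge against twisting now, you could instead spend the second synthesis on own-promoter mScarlet-I-TUB4 carrying T166A, a substitution that lets GFP-TUB4 incorporate well in roots. A red version is unproven, so run the same checks and compare its dynamics with TUA5.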